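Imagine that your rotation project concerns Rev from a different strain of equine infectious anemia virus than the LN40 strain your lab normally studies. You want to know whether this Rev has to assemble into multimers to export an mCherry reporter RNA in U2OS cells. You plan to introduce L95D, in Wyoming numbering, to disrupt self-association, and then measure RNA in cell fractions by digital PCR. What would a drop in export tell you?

That depends on where your mutant is. With LN40 Rev in human lines, L95D damages nuclear localization as well as assembly. It fails even on mat, a short message that tolerates poor multimerization, and mislocalization is at least partly to blame. So you could see a drop for an RNA that hardly needs multimers.

For your strain, mislocalization hasn't been established, so immunostain mutant and wild type in parallel. Are they equally nuclear? Then keep L95D and confirm that it supports a short Rev-dependent transcript. Is the mutant less nuclear? Then attach an SV40 nuclear localization signal to the C-terminus of both proteins, which partly corrects the LN40 mutant's localization. Or switch to E109K, in LN40 numbering, whose selective defect holds in a second strain's Rev. After either change, stain again.

Now measure cytoplasmic, nuclear and total RNA, including wild-type and no-Rev samples. Both replacements struggle more on longer messages, with no common threshold, so run your own reporter next to mat. You conclude dependence when its export falls below wild type by clearly more than mat's does.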